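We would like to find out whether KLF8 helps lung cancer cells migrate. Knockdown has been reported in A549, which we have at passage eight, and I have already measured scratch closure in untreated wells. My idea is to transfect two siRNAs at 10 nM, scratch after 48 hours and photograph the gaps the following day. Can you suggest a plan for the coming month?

Most people would copy the reported transfection and check percentage knockdown. However, KLF8 mRNA is nearly absent from untreated A549, so siRNA there is unlikely to be informative. Normalizing the control to one would conceal this.

Verify it today using control samples from several unrelated A549 RNA-seq studies. Calculate 1,000,000 × KLF8 / protein-coding total, checking that TBP is well detected. Expect less than one part per million, the rough threshold for an unexpressed gene. Screen other lung lines identically.

Then compare your stock with the best candidates by intron-spanning qPCR, including positive, no-template and no-reverse-transcriptase controls. Be wary of Cts in the mid-thirties or five or more cycles behind TBP. Confirm protein with an antibody checked on positive and negative lysates.

Schedule scratches only in a clearly expressing line. Your A549 could still qualify, since stocks differ. Require protein loss, matching effects from both siRNAs and rescue. If no line qualifies, overexpress KLF8 in A549 against empty vector to ask whether it can promote migration.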